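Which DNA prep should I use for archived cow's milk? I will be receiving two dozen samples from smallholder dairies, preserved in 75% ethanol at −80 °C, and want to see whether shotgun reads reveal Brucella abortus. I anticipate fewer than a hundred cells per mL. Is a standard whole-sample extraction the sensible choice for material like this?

Use HostZERO to remove the cow DNA first. A standard extract can be so rich in host sequence that you miss a target this rare.

The usual objection is that the kit digests any exposed DNA, and that ethanol damages bacterial membranes, especially in a Gram-negative organism. Nevertheless, sequencing still picks up B. abortus at a few tens of cells per mL after your storage conditions and this treatment. One untested explanation is that enough cells continue to protect their DNA.

Maintain appropriate containment until the samples are inactivated. Spin down 1 mL of milk's worth at 16,000 × g, which is about 4 mL if the mixture is one part milk to three parts ethanol. Resuspend in 200 µL of PBS and run the kit as directed, using a prechilled bead mill for 3 minutes at 50 Hz.

Sequence uninfected milk and kit-only controls as well. People who use the kit find that its background DNA can masquerade as enriched Pseudomonadaceae. Save an undepleted aliquot if the wider microbiome interests you, and run your Brucella search on the depleted one.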